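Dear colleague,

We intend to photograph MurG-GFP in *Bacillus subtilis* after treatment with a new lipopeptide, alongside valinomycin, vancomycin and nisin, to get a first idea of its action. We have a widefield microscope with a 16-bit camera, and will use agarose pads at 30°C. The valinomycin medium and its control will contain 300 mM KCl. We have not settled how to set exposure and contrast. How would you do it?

Dear colleague,

Your settings will decide which part of an uneven signal anyone gets to see. When a labelled protein is swept together with its patch of membrane, the resulting spot dominates automatic scaling. Weaker structures sink into black, and cells that reached that state by different routes come to look identical.

Expect this with your references. MurG accompanies fluid domains, which cluster on depolarization, probably because MreB draws some of them together. If you scale to those clusters, you may hide the small foci that valinomycin leaves and the diffuse fluorescence that nisin causes. Everything, perhaps including your lipopeptide, would then look like vancomycin.

Set up for the faint signal, because large foci occur with depolarization and lipid II binding alike. Begin with untreated cells near OD600 0.3 and find an exposure that clearly resolves their many small foci. Check that treated cells do not saturate the camera, then fix the settings for all samples at 10 and 30 minutes. Keep the raw files and use one display range that reveals dim structures. You should see small membrane foci remaining with valinomycin, none with vancomycin, and cytosolic fluorescence with nisin. Once those three are distinguishable, judge the lipopeptide by the same features.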